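In small (2–4 mm), bleached whole mounts of the flatworm Schmidtea mediterranea, the depigmentation solution DEEP-Clear S1 makes RNA labeling by hybridization chain reaction (HCR) markedly brighter and more uniform at depth. Using proteinase K instead, as in conventional in situ hybridization, therefore sacrifices signal. Digestion mainly improves deep labeling, and adds nothing to S1. S1 may admit reagents by extracting lipids and loosening tissue, or it may partly act by making tissue more transparent.

In these animals, washing probes out at 23°C instead of the standard 37°C roughly triples the signal, while Scale S4 mounting medium abolishes it. Neither effect has an established cause.

1. Kill in N-acetylcysteine, fix in paraformaldehyde, reduce with dithiothreitol, store in methanol, rehydrate and bleach in formamide/peroxide.
2. Incubate in S1 for 30 minutes at 37°C, omitting proteinase K. Wash in SSCT (5× saline-sodium citrate, 0.1% Triton X-100).
3. Prehybridize for 30 minutes, then hybridize with 10 nM probes for two hours, both at 37°C. Overnight hybridization adds no noticeable signal.
4. Wash four times for 30 minutes in HCR wash buffer at about 23°C.
5. Rinse in SSCT, equilibrate in amplification buffer, and amplify overnight at room temperature with 60 nM of each fluorescent hairpin.
6. Wash in SSCT for over an hour. Post-fix in 4% paraformaldehyde and quench in 0.125 M glycine for ten minutes each, then wash again.
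7. Mount in 80% glycerol or Fluoromount-G. For long acquisitions, ProLong Glass sets hard but is slightly dimmer. Test any other medium on one bright animal first.

Cells dissociated in acetic acid–methanol and washed at room temperature label brightly without S1. Tyramide-based fluorescent in situ hybridization can keep proteinase K and Scale S4, but recheck the signal if you combine it with HCR.

The gains hold for the transcripts piwi1 and slit1. The full recipe also detects other transcripts, including scarce ones, and works in the marine flatworm Camerata robusta. The individual gains aren't established for other probes, larger animals, regenerating fragments, other fixatives or other species.

To check there, split one bleached batch between S1 and your usual pretreatment. Wash half of each at 23°C and half at 37°C, and include no-probe controls. Mount in glycerol and image single deep planes at fixed settings, because maximum projections can hide a dim interior. Measure background in probed tissue known to lack the target.

Adopt each change that raises signal over background without damaging tissue. Otherwise, keep your usual pretreatment or the 37°C wash.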